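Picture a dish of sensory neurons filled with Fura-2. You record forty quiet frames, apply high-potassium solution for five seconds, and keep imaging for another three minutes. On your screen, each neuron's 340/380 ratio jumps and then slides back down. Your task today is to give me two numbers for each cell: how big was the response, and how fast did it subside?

Most people subtract one resting value, trusting the ratio to cancel fading. But the two signals can dim at different rates, and a falling ratio then masquerades as faster recovery, a rising one as slower.

So fit D(t) = a·exp(−bt), with b of either sign, to those first forty frames, averaged across cells. Why not use the last frames too? Calcium often lingers there, and you would erase real signal. Carry the curve forward and multiply every trace by D(0)/D(t). Only then should you subtract baselines and measure your two numbers.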